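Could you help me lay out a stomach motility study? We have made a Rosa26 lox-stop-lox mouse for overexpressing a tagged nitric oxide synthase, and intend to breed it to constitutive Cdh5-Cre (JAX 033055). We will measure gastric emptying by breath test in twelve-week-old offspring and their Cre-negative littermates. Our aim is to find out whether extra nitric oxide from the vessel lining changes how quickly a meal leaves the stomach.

Plan for two drivers. With Rosa26 HyPer-DAAO in C57BL/6 mice, your Cre strain switches on expression in nearly all nodose and lumbar dorsal root ganglion (DRG) neurons. That isn't established for your allele, but you should check for it. Vagal sensory neurons help regulate emptying, so your littermate comparison could credit vessels with an effect of enzyme made in nerves.

1. Breed your allele to Tie2-Cre (JAX 008863) as well, keeping the backgrounds matched. With HyPer-DAAO, this driver gives arterial expression and no detectable expression in DRG neurons.

2. Collect nodose ganglia, lumbar DRG and the thoracic DRG supplying the stomach from untreated adults of both crosses. The nodose matters most, since you cannot assume that Tie2-Cre spares it.

3. Stain for your tag, NeuN to identify neurons, and CD31 to identify endothelium. Vessels provide the positive control. Cre-negative littermates carrying the allele provide the negative control, and any signal in them means you must sort out leak or background first.

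4. Look for the tag within neuronal cell bodies. If only vessels express it, that driver is usable for those tissues. If neurons express it too, that driver cannot support a vascular claim alone. Should both drivers fail, an inducible Cdh5 line activated in adulthood might serve, but it needs the same validation.

5. Confirm that the added enzyme is active in vessels of both crosses. Otherwise, normal emptying might just reflect poor expression.

6. Run the breath tests with identical fasting, meals and timing, comparing each cross with its own littermates.

A change found only with Cdh5-Cre, together with labeled ganglia, implicates neurons, although endothelium could still play a part. If emptying changes with both drivers and Tie2-Cre spares the relevant neurons, report support for an endothelial effect, and state that both drivers can also target blood cells.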